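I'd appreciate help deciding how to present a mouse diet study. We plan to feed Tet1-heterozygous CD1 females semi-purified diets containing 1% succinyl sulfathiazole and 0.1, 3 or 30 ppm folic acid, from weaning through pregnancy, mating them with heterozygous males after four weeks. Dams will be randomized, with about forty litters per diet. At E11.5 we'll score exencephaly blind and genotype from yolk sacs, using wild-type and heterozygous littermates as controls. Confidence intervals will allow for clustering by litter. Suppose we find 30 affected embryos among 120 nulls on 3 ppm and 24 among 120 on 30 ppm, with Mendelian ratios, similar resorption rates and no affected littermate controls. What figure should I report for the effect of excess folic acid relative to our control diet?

Succinyl sulfathiazole could conceivably alter the frequency of exencephaly in null embryos, but both groups receive the same dose, so it cannot confound the randomized comparison. It would have to change the response to folic acid itself. It is poorly absorbed, and the bacterial folate it removes should matter little when 3 ppm already meets dietary requirements. Its presence belongs in the description of the diets and requires no correction.

Selective loss of affected embryos could also mimic protection, but Mendelian ratios and similar resorption rates give no sign of that. Because exencephaly occurs only in nulls, they are the appropriate denominator.

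The figure to report is a risk ratio of 0.80 for 30 versus 3 ppm, based on exencephaly in 20% (24/120) versus 25% (30/120) of null embryos, an absolute difference of −5 percentage points. Before allowing for litter, the approximate 95% confidence intervals are 0.50 to 1.28 for the ratio and −16 to +6 points for the difference. The litter-adjusted intervals should be the ones published and will probably be somewhat wider. The result shows no clear effect of excess folic acid and remains compatible with either substantial protection or modest harm.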